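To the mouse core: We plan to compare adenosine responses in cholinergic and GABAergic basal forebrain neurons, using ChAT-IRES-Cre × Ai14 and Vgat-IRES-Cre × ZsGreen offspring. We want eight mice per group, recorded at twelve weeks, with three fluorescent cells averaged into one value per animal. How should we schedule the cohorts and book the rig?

Pseudoreplication often troubles such designs, but averaging within each animal deals with it. The calendar depends more on your use of a cumulative label to assign adult identity. Anything that permanently registers a gene's activity also retains cells that used it only while developing, and adding animals cannot average that error away.

Your Vgat cross can label most cholinergic neurons in this region. The groups would then overlap, and your rig time could yield an understated difference. The ChAT cross is usually about as specific as adult virus, so it can stay.

For the GABAergic group, breed driver-only mice and book surgery at eight weeks to inject about 30 nl of Cre-dependent fluorophore AAV. Reserve the rig for four weeks afterward, interleaving the groups. Because specificity varies between laboratories and animals, run a small histology cohort a few weeks ahead, including injected Cre-negative littermates, which should be essentially unlabeled. Confirm the booking once in situ hybridization shows Vgat in the virally labeled cells, and at least 95% of labeled cells in the ChAT cross stain for ChAT.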